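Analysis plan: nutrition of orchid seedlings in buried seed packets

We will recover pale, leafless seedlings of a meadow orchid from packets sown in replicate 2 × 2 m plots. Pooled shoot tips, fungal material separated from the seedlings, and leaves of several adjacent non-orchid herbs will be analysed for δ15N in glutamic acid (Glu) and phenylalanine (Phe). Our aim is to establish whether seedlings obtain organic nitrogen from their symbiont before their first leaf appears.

These seedlings are still mycoheterotrophic, although the adults are green, so their Phe cannot be assumed to record its source. Plants living this way can carry Phe about 10–20‰ above their fungus with little change in Glu. That offsets the fungus's own Glu enrichment and pulls calculated trophic position to around 1 or lower. We will therefore not classify seedlings by that index.

Our primary outcomes will be εGlu and εPhe, each defined as seedling δ15N minus the mean for herbs in the same plot. We will also compute seedling minus fungus for each compound. We will infer support for uptake only if both ε values clearly exceed variation among herbs and the offset from the fungus is greater for Phe. Absent enrichment will be reported as no support, with inorganic dilution remaining possible.

Tips will be matched by stage and inspected for hyphae. Bulk δ13C, δ15N and nitrogen concentration will provide a consistency check. Because the expected offsets are poorly established and extrapolated to seedlings, any claim of transfer will await tracer work.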